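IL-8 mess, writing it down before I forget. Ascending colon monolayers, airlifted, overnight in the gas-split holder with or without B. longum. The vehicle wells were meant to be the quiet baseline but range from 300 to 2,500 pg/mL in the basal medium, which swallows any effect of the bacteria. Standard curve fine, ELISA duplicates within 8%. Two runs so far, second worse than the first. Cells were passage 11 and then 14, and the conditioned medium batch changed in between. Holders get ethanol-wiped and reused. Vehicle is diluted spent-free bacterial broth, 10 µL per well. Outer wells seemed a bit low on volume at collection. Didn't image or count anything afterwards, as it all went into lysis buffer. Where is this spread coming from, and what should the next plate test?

My best bet is that the monolayers are unevenly stressed in the holder, through drying or variable sealing. The low outer wells point that way, although concentration alone can't explain an eightfold range, so the cells themselves must differ. The ELISA looks fine. Before plating anything, I'll map IL-8 against position and measure DNA or protein in the lysates, if the buffer allows. High edges would suggest drying, while the same hot positions in both runs would suggest bad seals or residue.

Next on my list is the vehicle, since even sterile broth contains microbial components that can induce IL-8, especially through a leaky patch. Third is holder carryover, because ethanol wiping doesn't remove endotoxin. Passage and medium batch could explain why run two was worse, but I can't separate them, and neither alone explains scatter within a run.

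The next plate gets no bacteria. I'll use 16 inserts at one early passage with one medium batch, comparing the holder against an ordinary plate, each with and without vehicle. That gives four per group, balanced between edge and center. I'll wash the holders with detergent, rinse in endotoxin-free water, autoclave if they tolerate it, humidify the gas and fill spare wells with PBS. Each insert gets a matched overnight IL-8 collection beforehand as its own baseline. At the end, I'll weigh the recovered medium to report total pg, run LDH, photograph every insert edge to edge and count nuclei.

If only the holder wells scatter, I'll work on seals and gas delivery. Should those wells have bare patches despite good seals and humidity, I'll suspect the support, since airlifted sheets on Matrigel-coated 0.4 µm polyester can break down with an anaerobic top. I'd then pilot 8 µm polyester with a thin, anchored, dried collagen I film under the Matrigel, with its own vehicle controls because it can raise baseline IL-8 severalfold. If the scatter follows the vehicle, I'll switch to washed bacteria in buffered saline. If it's there beforehand, I'll thaw earlier cells, compare medium batches and set a TEER cutoff before airlift. If everything is quiet, cleaning or humidity probably fixed it.

B. longum goes back in once vehicle wells sit within about twofold. Should they never get there, I'll use each insert's change from its own baseline, with more replicates.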